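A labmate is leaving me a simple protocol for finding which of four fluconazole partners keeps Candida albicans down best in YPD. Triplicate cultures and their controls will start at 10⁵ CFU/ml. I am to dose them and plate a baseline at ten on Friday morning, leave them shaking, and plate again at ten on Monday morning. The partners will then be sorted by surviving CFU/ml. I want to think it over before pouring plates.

Sorting by a single endpoint is the usual shortcut, and it misleads when the endpoint comes too soon. At 24 h, fluconazole with cyclosporin A looks as effective as fluconazole with brefeldin A, although the former goes on to regrow and the latter stays suppressed through 72 h.

Friday at ten to Monday at ten is 72 h, however. This protocol already takes its count when lasting killing should be judged. A culture that crashes on Saturday and recovers on Sunday will show that recovery on Monday's plates. Weekend samples would tell me the speed and depth of the fall, but they wouldn't change the order I've been asked for.

I'll wash the samples and plate them on drug-free agar as normal, with a full dilution range and 100 µl undiluted. Partners giving no colonies will tie at below 10 CFU/ml. I'll follow the protocol as written and sort the four by Monday's counts.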